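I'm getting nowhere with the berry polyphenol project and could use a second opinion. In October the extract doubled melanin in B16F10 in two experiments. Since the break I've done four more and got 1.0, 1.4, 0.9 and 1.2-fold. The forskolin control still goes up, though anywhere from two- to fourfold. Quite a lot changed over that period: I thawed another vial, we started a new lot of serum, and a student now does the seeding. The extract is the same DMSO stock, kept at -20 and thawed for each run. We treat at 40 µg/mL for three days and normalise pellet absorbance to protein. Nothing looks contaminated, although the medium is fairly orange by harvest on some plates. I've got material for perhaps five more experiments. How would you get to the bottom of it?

My best bet is that the extract stock has degraded, with variable culture conditions adding noise. Polyphenols, especially anthocyanins, deteriorate in repeatedly thawed DMSO as it takes up water. Forskolin still works, so the cells can respond, but its spread and the orange medium suggest some plates are overgrown. Acidic medium suppresses melanin synthesis and could erase a modest effect. The new serum and vial come next on my list.

Before using more extract, check whether the orange plates gave the weakest responses. Then run forskolin and vehicle alone at your usual seeding density and half of it, with you and the student seeding side by side. Compare old and new serum and cell stocks if you still have them, and test for mycoplasma, which you wouldn't see. Around 50,000 cells per six-well well is a sensible start. Choose conditions that finish at 80 to 90% confluence with red medium and a consistent forskolin response.

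Next, spend one experiment comparing the old stock with one freshly made from dry extract, at 20, 40 and 80 µg/mL, with matched DMSO, forskolin and a viability check. If only the fresh stock works, switch to single-use aliquots at -80°C. If both work, culture conditions were the problem. If neither does, use a second experiment to test October's cells and serum against the current ones. Should you have only the DMSO stock, aliquot it now and compare its HPLC trace or spectrum with any earlier record, or extract fresh berries.

Include a well given extract just before harvest, because berry pigments can stick to pellets and read as melanin. Also check October's raw numbers, since a fall in protein can produce an apparent doubling.

Save three experiments for confirmation under fixed conditions. If fresh material still gives about 1.1-fold while forskolin behaves, I'd conclude that October's result isn't reproducible and move on.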